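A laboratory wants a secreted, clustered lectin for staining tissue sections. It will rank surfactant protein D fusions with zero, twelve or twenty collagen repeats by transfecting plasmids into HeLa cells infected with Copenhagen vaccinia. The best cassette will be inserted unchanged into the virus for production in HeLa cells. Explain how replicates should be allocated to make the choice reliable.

Model answer: The designs are judged under one means of production and used under another. Replication reduces noise within a setting, but cannot expose a candidate that suffers from the move.

Here the gene moves from plasmid to viral genome. Supernatant activity is roughly concentration times activity per unit protein, so a reproducible winner could still give a weak stain if its yield falls.

Collagen-containing fusions can lead this screen yet be poorly expressed as recombinants, losing to a collagen-free fusion with a flexible linker. The cause is unknown, and the evidence covers one fusion partner, so for this lectin it is a risk to test.

The replicates therefore belong mainly after virus construction. Screen with and without a linker, then build the best collagen-free design alongside the winner. Run repeated, side-by-side infections at matched multiplicity and harvest time, titrate the supernatants, and choose by activity per volume.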